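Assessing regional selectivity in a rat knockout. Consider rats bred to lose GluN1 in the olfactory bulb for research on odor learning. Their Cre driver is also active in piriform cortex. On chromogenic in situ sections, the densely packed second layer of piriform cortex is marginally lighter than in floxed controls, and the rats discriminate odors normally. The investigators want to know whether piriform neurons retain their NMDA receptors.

The telling detail is slight fading in a crowded layer where Cre is active. Chromogenic signal is not proportional to the number of expressing cells, and stained neurons probably obscure deleted ones. Loss in roughly half the population can escape both histology and behavioral testing. That magnitude rests on sparse mouse evidence, so the fraction in rats must be measured.

Neurons are scored one at a time, layer by layer, in several mutants and controls at the behavioral testing age. Spontaneous currents are recorded near −77 mV in magnesium-free solution with GABA receptor blockers and 15 µM glycine. A neuron has synaptic NMDA receptors if slow events withstand 20 µM NBQX and disappear with 50 µM D-AP5. It is negative if it shows only fast events, all removed by NBQX. Valid scoring requires clear baseline activity, quicker rise and decay in negative cells, and virtually no negative controls.

The result is the proportion of negative neurons, stated with the number of rats and an exact binomial interval, with allowance for clustering. Pooled amplitudes cannot distinguish mosaic deletion from uniform weakening.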